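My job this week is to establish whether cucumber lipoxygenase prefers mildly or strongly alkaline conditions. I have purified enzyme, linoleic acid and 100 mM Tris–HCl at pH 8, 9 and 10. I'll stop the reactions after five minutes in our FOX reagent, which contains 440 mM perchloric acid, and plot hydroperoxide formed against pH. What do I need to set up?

I should read one known concentration of linoleic acid hydroperoxide in all three buffers before comparing any rates. I'll use fresh triplicates in the linear range, one reagent batch and a blank for each pH.

All that acid won't equalize the response. Cumene hydroperoxide's signal about doubles between pH 8 and 10 in this buffer. If my product behaves similarly, one curve would invent an alkaline preference that every replicate would support.

If the readings match, I'll keep one curve. If they don't, I'll try the obvious fix first and calibrate each pH separately.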